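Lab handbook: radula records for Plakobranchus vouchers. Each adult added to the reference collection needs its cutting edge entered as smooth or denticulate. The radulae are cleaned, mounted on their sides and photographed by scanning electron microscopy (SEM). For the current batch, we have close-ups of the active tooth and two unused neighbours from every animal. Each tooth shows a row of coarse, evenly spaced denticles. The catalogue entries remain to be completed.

The usual practice is to score a few teeth near the active position, which can miss denticles elsewhere in the radula. That matters in Elysia with fine denticles or apparently smooth edges, where an old descending tooth may be denticulate although the active tooth is not. Such material needs SEM of both limbs, tooth by tooth.

These Plakobranchus teeth have coarse, regular denticles that are already visible. A false score of smooth is not at issue, so use the existing images.

1. Check that each edge is clean and in focus, because debris can be mistaken for part of the tooth.
2. Enter "denticulate" for each animal, because clear denticles on any tooth establish that it produces them.
3. Describe the denticles as coarse and regular, since their form is useful in later comparisons.
4. List the three tooth positions and the imaging method, so that readers know what the entry covers.
5. File the images and stub under the voucher number, so that the record can be checked. No further microscope time is needed.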